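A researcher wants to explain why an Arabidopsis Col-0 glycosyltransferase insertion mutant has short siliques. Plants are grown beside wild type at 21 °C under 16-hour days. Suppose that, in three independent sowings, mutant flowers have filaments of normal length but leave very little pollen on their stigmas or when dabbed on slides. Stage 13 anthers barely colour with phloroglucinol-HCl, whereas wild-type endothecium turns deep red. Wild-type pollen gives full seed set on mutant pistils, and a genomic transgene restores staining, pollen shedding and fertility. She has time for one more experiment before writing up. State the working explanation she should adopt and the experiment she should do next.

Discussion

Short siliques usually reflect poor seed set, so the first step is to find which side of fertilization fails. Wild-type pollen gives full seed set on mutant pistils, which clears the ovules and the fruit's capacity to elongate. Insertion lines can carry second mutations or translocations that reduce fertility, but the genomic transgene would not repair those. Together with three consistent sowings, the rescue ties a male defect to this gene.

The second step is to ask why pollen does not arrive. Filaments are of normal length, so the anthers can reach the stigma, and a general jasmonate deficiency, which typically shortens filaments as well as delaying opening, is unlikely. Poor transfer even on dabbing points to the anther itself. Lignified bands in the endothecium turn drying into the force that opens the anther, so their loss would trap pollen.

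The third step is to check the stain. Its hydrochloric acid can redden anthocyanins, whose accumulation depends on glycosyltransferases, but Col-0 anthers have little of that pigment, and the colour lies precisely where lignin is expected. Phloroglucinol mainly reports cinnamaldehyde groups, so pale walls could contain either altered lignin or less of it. The difference matters, because a wall with altered lignin may stain poorly and still open the anther on time.

The last step is therefore to ask whether anything shows that pollen is trapped. Nobody has looked at whether these anthers open or what they contain. Grains that aborted inside a normally opening anther would leave stigmas and slides just as bare. The rescue cannot decide the matter, since a gene that affected wall chemistry and pollen development independently would restore both when put back.

Her working explanation should be a male fertility defect with low pollen release of undetermined cause, with the weak staining reported separately as altered lignin content or composition. She should section mutant and wild-type anthers from stages 11 to 13, from at least three plants each, and score both opening and contents under toluidine blue. Anthers that stay shut around normal grains would support failed dehiscence, whereas timely opening with collapsed or missing grains would indicate pollen abortion.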